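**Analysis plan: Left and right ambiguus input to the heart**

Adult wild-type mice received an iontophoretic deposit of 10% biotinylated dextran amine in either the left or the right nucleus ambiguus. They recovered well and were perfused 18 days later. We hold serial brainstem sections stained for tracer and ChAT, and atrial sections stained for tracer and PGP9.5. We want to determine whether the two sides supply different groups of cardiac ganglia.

Sudden toxicity two to three weeks after an injection at this site is a reported concern when the injected material is AAV. It is the reason for diluting viral reporter stocks about tenfold. These mice received a dextran tracer and no virus, so that concern does not apply. We will analyze the tissue as usual and keep the same tracer concentration for any further animals.

1. We will include mice whose deposit overlaps ChAT-positive ambiguus neurons. We will exclude those with labeled cells in the dorsal motor nucleus of the vagus, since it also projects to the heart.
2. An observer blind to injection side will outline ganglia using PGP9.5 and group them by anatomical position.
3. For each group, we will calculate the fraction of neurons contacted by labeled varicosities.
4. We will test the interaction between side and ganglion group in a binomial mixed model, with mouse as a random effect.

We will report deposit sizes alongside the estimates, because each deposit fills only part of the nucleus.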